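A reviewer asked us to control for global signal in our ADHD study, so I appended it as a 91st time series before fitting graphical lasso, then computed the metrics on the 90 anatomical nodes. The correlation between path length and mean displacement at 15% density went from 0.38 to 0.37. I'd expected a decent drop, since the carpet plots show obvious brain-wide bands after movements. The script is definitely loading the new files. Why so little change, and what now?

Appending the global signal isn't equivalent to regressing it out, and sparse graphical lasso graphs can stay sensitive to motion. The reason is unsettled, but the penalty may suppress the extra node's edges, whereas regression removes the signal without shrinkage. Check whether that node gained edges and whether any regional edges changed.

Instead, fit x = a + b·g + e to each regional series, where g is the global signal, and run graphical lasso on the 90 residual series, retuning each person's penalty to match density. This should help, but isn't guaranteed in a high-motion sample. Compare both versions' motion correlations across roughly 2 to 50% density, using a paired bootstrap over participants.

If a correlation remains, I'd check these in order:

1. Motion may leave regional artefacts that a global regressor misses. Try 24 motion parameters plus aCompCor, censoring frames above about 0.2 to 0.3 mm framewise displacement and keeping at least four or five minutes. ICA-AROMA is the fallback if that loses too many people.
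2. Motion may be standing in for diagnosis or age. Check whether the correlation survives within groups after adjusting for age.
3. Graph estimation may differ in high movers. Plot the selected penalty, usable frames and disconnected nodes against displacement. Equalise frame counts if they differ, and use global efficiency if graphs fragment.

For the reviewer, report results with and without global signal regression, since it can distort group differences, and add Pearson graphs as a sensitivity analysis. Then show whether the ADHD effect holds with mean displacement and mean connectivity (each person's average pairwise correlation) as covariates, and in a motion-matched subset. Adjustment can also remove real effects when motion tracks ADHD.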